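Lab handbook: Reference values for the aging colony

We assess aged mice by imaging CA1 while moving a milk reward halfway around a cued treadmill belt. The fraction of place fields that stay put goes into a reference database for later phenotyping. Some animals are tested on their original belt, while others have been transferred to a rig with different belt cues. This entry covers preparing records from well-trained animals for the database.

1. Measure baseline before any transfer, because going back may not restore it.
2. Test transferred mice on arrival and after matching their original lap count. Only the later test separates unfamiliarity from belt order.
3. Retest untransferred age-mates, because time and repeated moves may also change coding.
4. Keep first-belt and second-belt reference values separate. Reward-following fields can dominate a second belt despite full training, mimicking an age-related spatial deficit.
5. Check the size of this difference in our colony, because evidence is scant and other labs' findings conflict.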